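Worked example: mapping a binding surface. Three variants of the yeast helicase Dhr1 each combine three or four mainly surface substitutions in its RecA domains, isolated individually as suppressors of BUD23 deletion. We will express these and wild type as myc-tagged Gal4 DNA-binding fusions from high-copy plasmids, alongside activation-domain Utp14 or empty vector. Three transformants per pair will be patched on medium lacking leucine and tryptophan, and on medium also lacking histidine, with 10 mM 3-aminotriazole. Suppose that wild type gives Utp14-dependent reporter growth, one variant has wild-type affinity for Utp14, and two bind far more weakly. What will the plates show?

Growth without histidine depends on whether enough Utp14 fusion is recruited to the promoter to make His3 in excess of what the aminotriazole inhibits. One concern is that high-copy expression could saturate even weakened binding. For a rough illustration, with free nuclear partner at 1 μM, changing the dissociation constant from 1 to 50 μM cuts occupancy from 50% to 2%, whereas changing it from 1 to 50 nM barely matters. Masking therefore needs the weakened variants still to bind tightly relative to the available partner. These are large fusions, native partners compete for them, and 10 mM aminotriazole sets a substantial threshold, so a large loss of affinity is more likely to show than to be hidden.

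The opposite concern is that several substitutions could destabilise a fusion and mimic lost binding. That would change your pattern only if it severely depleted the variant with normal affinity. Mainly surface changes, each recovered as a suppressor in an essential helicase, are unlikely to destroy the fold even in combination. High-copy expression should also supply roughly hundreds to thousands of bait molecules for a handful of promoter sites, so a twofold drop would matter little. An anti-myc blot will check this.

You should see all pairs growing on medium lacking only leucine and tryptophan. On the histidine-free aminotriazole plates, wild type and the normal-affinity variant should grow with Utp14, the two weak binders should grow poorly or not at all, and the empty-vector pairs should stay negative. Patch lightly and score on the same day, since heavy inocula and long incubation blur the difference.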